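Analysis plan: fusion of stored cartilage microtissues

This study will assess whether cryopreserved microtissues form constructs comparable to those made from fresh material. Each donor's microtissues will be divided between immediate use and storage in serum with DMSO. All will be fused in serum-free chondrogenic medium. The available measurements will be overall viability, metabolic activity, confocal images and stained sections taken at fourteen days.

Recovery procedure will be treated as an experimental factor, because direct dilution into serum-free medium can kill surface cells and leave enduring, glycosaminoglycan-poor seams. That damage could otherwise be attributed to freezing itself.

The main frozen arm will be thawed at 37 °C and cleared of DMSO at high protein, using 10 mL of DMSO-free medium with 90% serum per 1 mL vial. Five-minute soaks in 50% and then 10% serum will precede serum-free washing and resuspension. All solutions will be warm. Directly diluted and never-frozen arms will be matched to it for donor and microtissue age, with fusion at 2% oxygen throughout.

The primary outcomes will be interface appearance and Alcian blue-positive area fraction, compared within donors. Dead cells will be located by confocal live/dead imaging, with an ethanol-killed control. Overall viability will be secondary because it can conceal a dead outer layer, and resazurin will not determine success.

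Existing evidence is preliminary, so no effect size is assumed. A benefit will not establish oncotic shock as the cause, since additional washes also alter DMSO removal.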